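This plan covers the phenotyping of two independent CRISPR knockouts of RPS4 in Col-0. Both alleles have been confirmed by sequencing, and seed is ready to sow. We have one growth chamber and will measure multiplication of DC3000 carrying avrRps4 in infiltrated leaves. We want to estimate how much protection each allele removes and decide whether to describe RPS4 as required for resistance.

The primary analysis will use plants grown and infected at 24°C. The customary 22°C could give a misleading null, because Columbia plants without RPS4 can stay as resistant as wild type there, partly through the temperature-sensitive gene SNC1. A rise of 2°C can make them fully susceptible without disarming wild type.

That behavior has not been consistent across laboratories, so we will check it by alternating 24°C and 22°C runs, with independent repeats of each. Temperature will be recorded at rosette level. All runs will use eight-hour days, 70% humidity and one fixed light level within 90–140 µmol photons/m²/s.

Four-week-old plants of every genotype will receive avrRps4 or empty-vector bacteria at 5×10⁴ CFU/mL and be sampled on days 0, 2 and 4. We define P = mean log10 count (empty vector) − mean log10 count (avrRps4). Each allele's effect is P(Col-0) − P(knockout).

If Col-0 shows no protection, we will investigate overheating or assay failure. If all genotypes show equal, substantial protection, we will try slightly warmer conditions before invoking fixed redundancy. Any statement that RPS4 is required will specify accession and temperature.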